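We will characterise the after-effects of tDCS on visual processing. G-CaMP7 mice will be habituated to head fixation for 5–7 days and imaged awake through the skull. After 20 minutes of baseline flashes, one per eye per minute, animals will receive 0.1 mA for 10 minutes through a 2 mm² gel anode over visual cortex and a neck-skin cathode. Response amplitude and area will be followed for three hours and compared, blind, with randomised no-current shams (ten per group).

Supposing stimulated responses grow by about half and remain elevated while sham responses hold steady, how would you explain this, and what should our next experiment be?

A lasting 50% increase against stable shams has to come from something associated with passing current. Head fixation, repeated flashes, illumination, indicator expression and gel contact are shared by both groups, so habituation, bleaching and gel-induced changes in skull transparency are poor explanations.

The neck cathode and current onset could, however, produce tingling and startle that shams never feel. Arousal does enlarge visual responses, but it usually subsides over seconds to minutes. To explain this result, a brief sensation would have to sustain a large change for three hours in habituated animals. A contribution through noradrenaline release is possible, but startle alone is unlikely, particularly when the anode delivers a substantial 50 A/m² directly over the cortex being measured.

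The gel also stops being inert when current flows. Heating is slight, at roughly a milliwatt or less, but the 60 mC delivered could generate up to about 0.6 μmol of acid at a bare metal contact. This could irritate or alter the skull surface. Yet the indicator lies beneath bone in buffered tissue, and a simple change in light transmission largely cancels in ΔF/F. A silver/silver chloride contact and a check of resting fluorescence cover this concern.

The likeliest explanation is therefore genuine, lasting potentiation of visual cortical responses by anodal stimulation. Increased area may partly reflect stronger responses crossing a fixed threshold. A plausible mechanism, which these data would not establish, is that noradrenaline acts on α1 receptors to raise astrocytic calcium and promote NMDA receptor-dependent plasticity. The next experiment should cross tDCS or sham with local prazosin or vehicle, imaging calcium during stimulation and recording visual evoked potentials afterwards. Including a skin-only current group with pupil monitoring would measure any sensory contribution. Loss of both the calcium rise and potentiation with prazosin would support the mechanism and justify an astrocyte-specific manipulation.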